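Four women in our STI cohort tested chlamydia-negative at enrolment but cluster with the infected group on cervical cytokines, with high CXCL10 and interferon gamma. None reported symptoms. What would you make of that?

I'd suspect chlamydia that the enrolment test missed, or an infection that had only just cleared. Most cervical chlamydia is asymptomatic, and a few false negatives are plausible in an STI cohort, particularly with urine samples or rapid antigen tests. However, interferon gamma induces CXCL10, so these are really one signal, and it isn't specific to chlamydia.

Check the original test and specimen type, then retest stored enrolment swabs with a different nucleic acid assay, ideally an rRNA-based one if the storage medium allows. Include inhibition and human DNA controls, plus a few blinded positives and ordinary negatives. Recent antibiotics, an infected partner or a positive next visit would add support. Serology helps less because antibodies persist.

The next candidate is another infection, so test the same material for HSV, M. genitalium, Trichomonas, gonorrhoea and HPV, and check HIV status. Also see whether the four shared a cytokine plate or had bloody samples. If nearly every analyte is high, rerun them and check total protein.

If everything is negative, keep them as negatives and show the analysis with and without them, since relabelling on cytokines would be circular. Any positive retest should go to the study clinician, as these women may never have been treated.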